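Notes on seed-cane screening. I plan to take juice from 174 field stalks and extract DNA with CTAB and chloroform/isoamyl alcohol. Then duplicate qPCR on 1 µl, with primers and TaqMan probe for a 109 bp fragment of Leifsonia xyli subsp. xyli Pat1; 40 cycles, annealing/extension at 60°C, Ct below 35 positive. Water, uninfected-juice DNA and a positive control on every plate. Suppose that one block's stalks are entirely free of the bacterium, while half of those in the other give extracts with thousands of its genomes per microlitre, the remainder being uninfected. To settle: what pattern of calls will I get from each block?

Juice extracts will contain cane and other microbial DNA, so could these give false positives? A TaqMan signal requires both primers and the internal probe to bind the same short template at 60°C. Unrelated DNA is very unlikely to meet all three conditions, and stray products or primer dimers will not light the probe. The uninfected-juice control also covers the cane background. Thousands of genomes per reaction should give a Ct of roughly 25–30, comfortably inside the cutoff.

The clean block should be negative throughout. In the other block, the infected half should be positive in both duplicates and the uninfected half negative.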